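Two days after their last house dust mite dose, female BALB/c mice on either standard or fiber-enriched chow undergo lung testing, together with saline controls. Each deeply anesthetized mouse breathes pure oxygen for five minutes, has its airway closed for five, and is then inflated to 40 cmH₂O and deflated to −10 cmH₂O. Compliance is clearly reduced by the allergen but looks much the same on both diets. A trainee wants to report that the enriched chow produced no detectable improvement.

**1. When can similar compliance values conceal a large difference in this model?**

That happens with oscillometry or partial pressure–volume loops, which begin with air in the lungs. They shrink an allergic deficit of roughly a third to a few percent.

**2. Does that concern apply to these recordings?**

It does not. Oxygen followed by airway closure degassed the lungs, and the loop then covered their full range. The trainee already has the sensitive measurement, as the separation from saline controls supports. No additional maneuver is called for.

**3. How should the analysis go ahead?**

He should make the routine checks for leaks and incomplete gas absorption, then take each animal's deflation slope, ΔV/ΔP, over the same linear window near 3–7 cmH₂O. Next, he compares the two exposed groups with Welch's t test and a 95% confidence interval. If the interval includes zero, his statement stands, with the maneuver named. Its upper limit shows how much benefit remains plausible, as in any ordinary comparison.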